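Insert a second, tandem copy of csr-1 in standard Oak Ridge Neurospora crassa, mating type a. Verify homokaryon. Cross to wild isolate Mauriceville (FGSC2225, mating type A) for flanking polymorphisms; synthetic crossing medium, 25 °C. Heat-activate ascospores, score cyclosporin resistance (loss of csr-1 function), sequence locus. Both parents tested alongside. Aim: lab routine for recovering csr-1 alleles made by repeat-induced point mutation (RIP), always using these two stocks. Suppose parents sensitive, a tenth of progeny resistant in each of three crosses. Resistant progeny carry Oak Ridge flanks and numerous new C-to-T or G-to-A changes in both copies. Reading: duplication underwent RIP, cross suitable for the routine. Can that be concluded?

Let's see what this assay needs in order to work. RIP acts on duplications in haploid nuclei between fertilization and nuclear fusion, and it is most familiar from crosses between laboratory strains. The duplication here still sits in an Oak Ridge nucleus, but the partner is wild, so I'd wonder whether Mauriceville changes either the process or the meaning of resistance.

Could it bring in resistance of its own? It tests sensitive alongside the other parent. Two sensitive backgrounds could still recombine to give resistant offspring, but that wouldn't explain why the resistant progeny carry Oak Ridge flanks and freshly mutated csr-1 sequences. A resistant nucleus hiding in the transformant is another thought, since resistance is recessive, but the stock is a verified homokaryon and the changes are new.

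Then there is the tandem arrangement, which can recombine and lose a copy. That might happen in some progeny, but the resistant ones retain both. Meiotic silencing of the unpaired copy is possible too, but it is transient and doesn't rewrite DNA. Could the apparent mutations just be Mauriceville polymorphisms, copied in by gene conversion? Those would match the Mauriceville sequence, so they wouldn't be new. Spontaneous mutation would give rare, mostly single lesions. Numerous C-to-T or G-to-A changes in both copies, appearing after a cross, are what RIP produces.

That leaves whether the cross makes a good routine. A wild partner might alter fertility or RIP efficiency, and a tenth might not carry over to other isolates. But you will always use these two stocks, so any such effect is already included in a yield that repeated three times. About half the progeny should inherit the Oak Ridge locus, which means roughly a fifth of those have lost function. A hundred germinated spores should give about ten resistant isolates, which is plenty for a selectable trait. Selection will miss lightly mutated alleles that still work, and that would matter for measuring total RIP frequency, but it doesn't hinder recovering loss-of-function alleles.

So yes, on those results you can conclude that the duplication underwent RIP and that this cross suits the routine. I'd adopt it as planned.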